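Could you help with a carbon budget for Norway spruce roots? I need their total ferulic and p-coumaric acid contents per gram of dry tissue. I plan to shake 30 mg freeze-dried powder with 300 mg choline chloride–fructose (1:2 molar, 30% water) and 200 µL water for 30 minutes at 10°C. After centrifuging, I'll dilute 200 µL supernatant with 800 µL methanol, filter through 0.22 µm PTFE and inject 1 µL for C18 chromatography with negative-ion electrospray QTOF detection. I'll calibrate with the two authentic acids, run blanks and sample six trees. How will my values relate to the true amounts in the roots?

Cold extraction with a deep eutectic solvent, followed by LC–MS, suits soluble metabolites in plant powders. Using it to measure a total assumes that the target compounds dissolve and are present in the same chemical form as the standards. The question is whether spruce roots meet those conditions.

In conifers such as spruce, much of the ferulic and p-coumaric acid is covalently attached to cell wall polymers, and roots also contain ferulate esters associated with suberin. Thirty minutes at 10°C in choline chloride–fructose will not appreciably cleave these bonds, so this material will be discarded with the pellet. Soluble glucosides and esters may be extracted, but their masses and retention times differ from those of the free acids, so they will also go uncounted. These pools would have to be minor for the method to approximate a total, whereas they probably make up most of it.

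Analytical bias is a smaller concern. Losses on PTFE should be slight in about 80% methanol, and most choline chloride and fructose will elute well before the acids on C18. Co-eluting root compounds could shift the response by perhaps tens of percent, as a rough estimate, which matrix spikes can assess. However, excellent recovery of spiked free acid would say nothing about the bound fraction.

The values will therefore represent extractable free acids and fall far below the true totals, plausibly by tenfold or more as a rough expectation. For the budget, hydrolyse whole powder in about 2 M NaOH overnight under nitrogen in the dark, acidify to pH 2, extract with ethyl acetate and quantify with labelled internal standards carried through the procedure. This gives free plus ester-linked acids. Ether-linked forms need hot alkali, and phenolic glucosides need enzymatic or acid hydrolysis, so either measure those too or report the result as alkali-releasable content.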